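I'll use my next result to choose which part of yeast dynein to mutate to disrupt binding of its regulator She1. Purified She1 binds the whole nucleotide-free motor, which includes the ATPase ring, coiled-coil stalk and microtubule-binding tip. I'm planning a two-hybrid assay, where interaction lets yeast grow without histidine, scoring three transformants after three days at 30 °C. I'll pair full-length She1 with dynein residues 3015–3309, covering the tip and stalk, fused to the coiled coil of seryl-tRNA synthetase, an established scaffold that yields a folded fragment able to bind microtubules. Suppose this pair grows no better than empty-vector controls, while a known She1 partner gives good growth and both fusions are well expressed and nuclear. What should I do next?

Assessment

No growth would tempt me to cross off the stalk and tip and start mutating the ring. But could the assay simply have failed? Both fusions are expressed and nuclear, and She1 works with a known partner, so degradation, mislocalisation and an inactive She1 fusion are unlikely. More transformants or longer incubation would probably add little.

Could the fragment be misfolded? The scaffold yields a folded domain that binds microtubules, so I can set that aside. But is it folded into the shape She1 recognises? Dynein's two stalk helices slide relative to each other as the ring changes nucleotide state, switching the tip between strong and weak microtubule binding. The motor known to bind She1 was nucleotide-free, which favours the strong state. Cutting out residues 3015–3309 removes the ring's control, leaving the helix alignment to the fusion junction and the stalk's own preferences. The tip could therefore sit in the weak state, still folded and capable of some microtubule binding, while presenting the wrong surface to She1. None of the controls would reveal that.

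Might She1 really bind the ring, or need contacts on both ring and stalk? It might, but those possibilities predict the same blank plate as a tip in the wrong conformation. To separate them, I need to alter the tip while keeping the ring attached, under conditions where binding is already detectable.

I would leave the stalk and tip on the candidate list and hold off on ring mutations. I am confident this negative cannot exclude them, though unsure where She1 actually binds. Next, compare purified She1 binding across a concentration series to the intact nucleotide-free motor and a version whose tip is replaced by a short linker preserving the stalk's alignment. Omit microtubules, which She1 binds independently, and check by gel filtration that the altered motor remains well behaved. Lost binding would direct mutations to the tip, while retained binding would point towards the stalk or ring.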